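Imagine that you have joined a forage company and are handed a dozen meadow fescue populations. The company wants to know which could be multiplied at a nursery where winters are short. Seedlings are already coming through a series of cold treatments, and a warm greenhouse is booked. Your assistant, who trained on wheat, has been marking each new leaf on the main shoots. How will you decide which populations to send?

Most of us would plot final leaf number against weeks of cold and send the populations with flat lines. That reasoning works in cereals, but timothy shows why it needs checking in a forage grass. Its leaf number often holds steady even when cold brings heading forward by weeks, or makes heading possible at all.

We cannot assume that fescue behaves like either, so validate the count against flowering. Keep your assistant counting, but also record each plant's heading date and every plant that fails to head. Separate vegetative, elongating and generative tillers, opening doubtful tips, and tally main and side tillers apart. If heading improves with chilling while leaf number stays put, the count has failed. Judge the cold needed by where heading date and generative percentages level off.

And write down the daylength! Northern timothy can require cold under 16 hours of light yet flower without it under 20. Those settings come from limited work on timothy, so test your fescue at the nursery's daylength, include known reference varieties, and repeat before you ship.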